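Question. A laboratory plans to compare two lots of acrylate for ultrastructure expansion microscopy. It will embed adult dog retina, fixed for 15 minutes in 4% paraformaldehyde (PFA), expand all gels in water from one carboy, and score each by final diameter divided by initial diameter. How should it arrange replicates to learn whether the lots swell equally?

Model answer. Differences in salt content could affect swelling, but all gels share one water supply.

The borrowed, brief fixation resembles a known trap, in which fragile structures deform during processing. Dog outer segments do so, probably because their membranes are poorly stabilized, and imaging them calls for 3 hours in 4% PFA plus 24 hours in 2%. That damage can mislead only if the result depends on their shape. They may well break here, but the score is the diameter of a whole gel, which expands about fourfold with either fixation.

Keep the 15 minutes. Prepare several independent monomer solutions from each lot, distribute each eye's punches between lots, and compare diameter ratios, counting each solution as one replicate.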